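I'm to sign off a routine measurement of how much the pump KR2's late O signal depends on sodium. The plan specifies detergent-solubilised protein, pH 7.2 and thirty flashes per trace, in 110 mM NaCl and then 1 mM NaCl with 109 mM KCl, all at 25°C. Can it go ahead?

Our only baseline is itself a sizeable intervention. If it nudges the readout the treatment's way, we'll see too small a difference. Refeeding Chlamydia-infected cells does that: fresh medium, possibly through its cofactors, blunts the histone methylation that a test compound should reduce.

Potassium could likewise prop up our baseline, and I'd misassign its share to leftover sodium or protons.

KR2 can carry potassium weakly, probably yielding a little O. That isn't consistent across labs, so it needs checking here.

I'll first add a buffer with 1 mM sodium and non-transported N-methyl-D-glucamine, at the same pH and ionic strength. Anything extra in KCl gets provisionally assigned to potassium, pending titration. O can alter without pumping altering, so I won't record its absence as proton transport.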